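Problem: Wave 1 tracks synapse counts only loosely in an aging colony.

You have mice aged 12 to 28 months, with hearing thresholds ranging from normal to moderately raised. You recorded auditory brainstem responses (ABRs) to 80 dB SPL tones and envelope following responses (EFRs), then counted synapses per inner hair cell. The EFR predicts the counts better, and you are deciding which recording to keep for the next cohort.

Remedy: Record the ABR at 60 dB SPL before dropping it. When synapse loss is broad, wave 1 amplitude predicts counts better at 60 than at 80, even with uneven outer hair cell function, and roughly equals the best EFR. Your stimulus level may explain the whole gap.

Confirm that the wave is measurable in the poorest ears, adding averages before turning up the sound. Regress counts on amplitude, then repeat the EFR comparison with cross-validation grouped by mouse. Growth slopes are unlikely to help. Support comes from one strain, so let your own prediction errors confirm the level.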